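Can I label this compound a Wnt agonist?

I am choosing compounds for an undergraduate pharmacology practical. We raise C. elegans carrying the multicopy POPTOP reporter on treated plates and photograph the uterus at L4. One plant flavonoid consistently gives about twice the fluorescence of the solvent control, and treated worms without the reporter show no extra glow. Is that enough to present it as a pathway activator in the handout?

Not yet. In the L4 gonad, POPTOP can rise with nuclear POP-1, and losing the activator LIT-1, which drives POP-1 export, brightens it two- to threefold. Your compound could therefore be blocking signaling.

Image uterine GFP::POP-1 with and without treatment, then count seam cells, normally 16 per side, in exposed mothers' offspring. Extra nuclear POP-1 plus fewer seam cells suggests weaker signaling. Without agreement between localization and fate, write only "raises POPTOP."

Results vary between labs, so check which way a temperature-sensitive lit-1 mutant moves your signal after a final-day shift.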